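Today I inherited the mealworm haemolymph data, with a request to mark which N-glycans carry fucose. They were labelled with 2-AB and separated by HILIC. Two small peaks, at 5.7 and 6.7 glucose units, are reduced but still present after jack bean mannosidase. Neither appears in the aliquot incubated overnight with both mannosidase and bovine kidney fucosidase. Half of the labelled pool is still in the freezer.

The enzyme's source makes me pause. Kidney fucosidase can contain up to about 0.2% β-N-acetylglucosaminidase, probably enough overnight to uncap a minor GlcNAc-terminated glycan for mannosidase. Disappearance therefore doesn't prove fucose.

I'll thaw the pool and run glucosaminidase alone beside an untreated control. Shifts to about 5.2 and 6.2 would indicate terminal GlcNAc. Then I'll get masses to see whether either composition includes fucose (146.06 Da) or only extra GlcNAc (203.08 Da). A fucose-free, GlcNAc-capped standard will test our lot. Until then, neither peak counts as fucosylated.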